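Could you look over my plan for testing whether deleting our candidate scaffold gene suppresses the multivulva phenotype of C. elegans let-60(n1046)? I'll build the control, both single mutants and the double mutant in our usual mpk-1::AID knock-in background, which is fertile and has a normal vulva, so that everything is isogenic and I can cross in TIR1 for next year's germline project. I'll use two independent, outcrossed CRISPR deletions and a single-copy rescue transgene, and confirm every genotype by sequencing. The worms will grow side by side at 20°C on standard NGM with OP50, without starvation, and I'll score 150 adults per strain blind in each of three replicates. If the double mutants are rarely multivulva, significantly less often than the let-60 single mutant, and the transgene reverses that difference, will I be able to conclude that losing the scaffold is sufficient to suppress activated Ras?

The multivulva phenotype of let-60(n1046) is useful because it responds to small reductions in signalling, including ones that leave an otherwise normal worm with a perfect vulva. That is why it reveals scaffolds so well. But reading suppression as the effect of one gene assumes the rest of the pathway is intact, and every one of your strains carries an altered ERK.

I'm not worried about degradation through TIR1, since you haven't crossed it in. The tag itself, though, could modestly reduce MPK-1 abundance, activity or docking to its partners. Fertility and a normal vulva exclude a severe defect, but normal induction has enough reserve to hide a mild one. Losing a scaffold could then push a weakened cascade below the threshold for ectopic induction, while doing little in a worm with native MPK-1.

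Would your controls catch that? The two outcrossed deletions make an unrelated mutation very unlikely, and rescue ties the effect to your gene. Growing the strains together, well fed, and scoring blind takes care of environment and observer bias. Yet all of those checks would come out just as nicely if suppression needed both the deletion and the tag. Making the strains isogenic holds the tag constant, so you never see what happens without it. Even a strongly multivulva let-60 single mutant in this background would only partly reassure me, because the tag could use up the spare signal while barely changing penetrance.

The tag may well be harmless, and I wouldn't bet against your scaffold. Still, I am sure that this design would only show suppression in the mpk-1::AID background, which falls short of showing that the deletion is sufficient.

So build the vulval experiment with untagged mpk-1, keeping both deletions, the rescue and your scoring as planned. If suppression and rescue hold there, you can conclude that losing the scaffold is sufficient to suppress the n1046 multivulva phenotype. Make the AID strains separately for next year.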